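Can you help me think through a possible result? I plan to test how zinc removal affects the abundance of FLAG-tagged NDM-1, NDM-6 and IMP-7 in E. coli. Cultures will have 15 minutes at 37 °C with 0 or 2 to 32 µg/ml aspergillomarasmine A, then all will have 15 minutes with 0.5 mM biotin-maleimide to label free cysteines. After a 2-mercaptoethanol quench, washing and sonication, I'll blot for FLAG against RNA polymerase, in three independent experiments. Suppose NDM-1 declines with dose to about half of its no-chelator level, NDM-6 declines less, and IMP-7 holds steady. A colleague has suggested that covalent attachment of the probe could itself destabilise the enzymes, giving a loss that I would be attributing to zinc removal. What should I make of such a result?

Let's start with what the probe can reach. All three enzymes use a cysteine as a zinc ligand, and it is largely protected while the metal is bound. Aspergillomarasmine A sequesters zinc, the cysteine becomes exposed, and maleimide can attach. If the probe destabilised the enzymes regardless of zinc, it would do so in our no-chelator sample too, and could not by itself create a dose response.

The stronger version of our colleague's argument is that labelling rises with chelator dose, so any damage from the adduct would rise with it. The adduct also prevents zinc from rebinding. But this route still requires zinc to leave first. For it to overturn our interpretation, zinc-free NDM-1 would have to be stable until labelled, and that is unlikely. Losing zinc already makes NDM-1 flexible and susceptible to periplasmic proteases, and our cells have 15 minutes of chelation before the probe arrives. The probe could add to the loss, but it is unlikely to be the main cause.

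Now we look at the ranking. NDM-6 carries A233V, a stabilising substitution that improves tolerance of zinc limitation, while IMP enzymes generally hold their zinc more tightly. That gives us the order you describe without any help from the probe. A steady IMP-7 band also argues against general protein loss, although it cannot test the effect of an adduct if IMP-7 is barely labelled.

So we should read the result as zinc removal lowering NDM-1 abundance, most likely through degradation, with NDM-6 more tolerant and IMP-7 resistant over this dose range and time. We would report the halving as measured after chelation and labelling, about 30 minutes in total. A matched series without probe would be useful if we wanted an exact probe-free figure, but the main conclusion stands.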